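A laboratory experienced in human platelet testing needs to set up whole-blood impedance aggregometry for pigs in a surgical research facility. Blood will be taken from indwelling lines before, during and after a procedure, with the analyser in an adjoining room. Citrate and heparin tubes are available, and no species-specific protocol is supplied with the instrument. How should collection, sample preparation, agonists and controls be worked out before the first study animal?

Run a pilot on about six pigs of the study breed and age, starting with heparinised blood, ADP and collagen. Do not rely on TRAP-6, because pig platelets respond poorly or not at all to this human PAR1 peptide.

1. Collect through the intended study line, flushed with plain saline. Discard at least three times the dead space, usually about 5 mL, draw slowly and mix immediately, since pig blood clots quickly. Compare once with clean venepuncture to detect line artefacts.
2. Compare both anticoagulants in paired samples. Heparin preserves ionised calcium and is diluted with saline, whereas citrate usually needs saline containing 3 mM CaCl₂. Citrate may be better if heparin causes spontaneous clumping or protamine is planned, but watch for clotting after recalcification.
3. Hold tubes at room temperature and test at 5, 30, 60 and 120 minutes, then fix a narrow window where responses are stable. Expect to need about 30 minutes of rest. With the analyser next door, it is easy to run baselines immediately while intraoperative samples wait, creating a false procedural effect.
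4. Start with the human settings, which on a Multiplate are 300 µL blood plus 300 µL diluent, three minutes at 37 °C and six minutes of recording.
5. Titrate ADP over roughly 2.5 to 20 µM and collagen over 1 to 10 µg/mL. Choose a concentration just below the plateau to detect inhibition, or nearer half-maximal if increases also matter. Add arachidonic acid at 0.5 to 1 mM only if aspirin effects are relevant, as responses can vary.
6. Include duplicates, a saline blank for spontaneous aggregation and an EDTA-treated negative control. A human donor sample will distinguish a failed reagent from a species difference.
7. Measure platelet count and haematocrit at every time point, using pig settings, because bleeding and fluids alter the signal independently of platelet function.

Finally, rehearse the full schedule in one anaesthetised animal, taking the baseline at a fixed interval after induction and line placement and recording all drugs and fluids.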